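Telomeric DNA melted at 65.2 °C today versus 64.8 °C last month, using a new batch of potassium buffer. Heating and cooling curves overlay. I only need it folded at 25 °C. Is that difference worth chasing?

No. A 0.4 °C difference is within normal variation for a melting measurement, especially with a new buffer batch. The overlapping heating and cooling curves show that folding is reversible, and at 25 °C you are about 40 °C below the midpoint, so the DNA will be essentially fully folded. Note the buffer batch, anneal as usual and carry on.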